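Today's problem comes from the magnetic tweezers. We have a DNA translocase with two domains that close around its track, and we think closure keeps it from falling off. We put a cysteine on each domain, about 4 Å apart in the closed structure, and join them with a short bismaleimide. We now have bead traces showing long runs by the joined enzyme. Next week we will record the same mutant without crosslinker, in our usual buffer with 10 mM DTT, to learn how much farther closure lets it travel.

What should you expect next week? Expect long runs again. Two thiols that close together can oxidize on their own, and the resulting disulfide holds the domains shut much as your reagent does. It may well survive 10 mM DTT. So bring long tethers, start at low enzyme concentration, and record from the moment of injection.

If you call those traces unlocked, you may decide that closure hardly matters. For any activity that adds linearly, with both links equally effective, a locked fraction f limits the apparent gain to 1/f. When half your control is shut, you can never see more than twofold.

Here is how you get a real baseline. First, make a dependable reference by reducing the mutant thoroughly, removing the reductant and adding bismaleimide at once, since maleimides need free thiols.

Second, and this matters most, run untreated mutant, crosslinked mutant and wild type through fresh DTT at 0, 10, 25, 50, 100 and 150 mM. DTT cannot cut the chemical bridge. If only the untreated mutant loses its long runs, you are probably opening a disulfide. If everything suffers, suspect general inhibition.

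Third, take the lowest concentration and shortest incubation at which the ratio of untreated to crosslinked activity bottoms out. An untested first guess is 100 mM, pH 8, for 30–60 minutes at room temperature.

Fourth, keep that DTT in the flow cell for both samples, because a rinse may let the bond return. If your tethers cannot stand it, use a single-cysteine variant in the same background, or cap the reduced thiols and use that variant to check that caps are harmless.

Finally, acid-quench protein held under assay conditions, alkylate it in denaturant, and check for the bond by mass spectrometry.

You may need more than 50 mM, but that figure rests on one helicase whose disulfide was largely inferred, so find your own.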